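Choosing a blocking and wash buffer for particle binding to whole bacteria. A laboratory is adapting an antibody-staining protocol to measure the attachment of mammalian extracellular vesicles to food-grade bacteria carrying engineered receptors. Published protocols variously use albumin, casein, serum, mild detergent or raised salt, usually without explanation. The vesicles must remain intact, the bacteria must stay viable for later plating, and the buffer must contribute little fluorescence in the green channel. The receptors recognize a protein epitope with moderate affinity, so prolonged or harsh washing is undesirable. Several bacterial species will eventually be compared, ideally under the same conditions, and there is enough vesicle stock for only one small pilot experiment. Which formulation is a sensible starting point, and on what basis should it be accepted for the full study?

Start with PBS, pH 7.4, containing 1% BSA, filtered at 0.1 or 0.2 µm, for both blocking and washing. It is gentle on vesicles and bacteria and has little green fluorescence. Detergent can disrupt vesicles, serum and casein add particles, and raised salt may weaken binding.

Block for 30 minutes, then wash twice, quickly and cold, after binding. In the pilot, test receptor-bearing and receptor-negative cells of each species, with and without 50 mM methyl-α-D-mannopyranoside. This sugar competes for bacterial lectins that may bind vesicle glycans, which BSA does not block. Its benefit may vary by species, so keep it only if background falls and specific binding holds. Accept the buffer if:

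- Specific signal clearly exceeds the negative control, ideally at least threefold.
- Buffer adds negligible fluorescence and causes no clumping.
- Colony counts stay within roughly 20% of starting values.
- Signal holds steady over the time needed to read the samples.

Check fluorescence and viability beforehand, since neither uses vesicles. If background stays high, try 2 to 3% BSA or another sugar.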